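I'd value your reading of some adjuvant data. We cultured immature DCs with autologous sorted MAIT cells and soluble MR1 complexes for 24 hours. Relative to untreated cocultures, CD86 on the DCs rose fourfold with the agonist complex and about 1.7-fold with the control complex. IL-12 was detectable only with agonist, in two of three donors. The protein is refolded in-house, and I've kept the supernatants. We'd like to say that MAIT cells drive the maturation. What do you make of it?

Your data support agonist-dependent maturation, but to say MAIT cells drive it you need DCs given each complex without MAIT cells.

MAIT activation is the likeliest explanation for the difference between complexes. However, the 1.7-fold rise with control suggests some background stimulus, most likely endotoxin from in-house refolding, or possibly aggregates. Separate refolds can carry different amounts, so the agonist preparation could also simply be dirtier. If your control is MR1/6-FP, it may also activate MAIT cells when given to DCs at high doses, for reasons that are unclear.

Test both stocks for endotoxin now, aiming for below about 0.1 EU/mL in culture. If it is high, clean them up and repeat size exclusion. Assay the saved supernatants for IFN-γ, since an agonist-only rise would support MAIT activation. If the control also raises IFN-γ above untreated cocultures, titrate both complexes down to a dose where only the agonist does. Check too whether you measured IL-12p70 or p40, as p70 is better evidence of T cell help. Two donors out of three is encouraging, and donor variation is common.

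Next, run untreated, control and agonist conditions with and without MAIT cells, ideally in five or six donors, with LPS as a positive control. Add anti-MR1, anti-CD40L and isotype controls to agonist cocultures. If the extra maturation requires MAIT cells and falls with MR1 blockade, your claim holds, and CD40L blockade addresses the mechanism.

For now, I'd write that "agonist-loaded MR1 enhanced DC maturation in MAIT cell cocultures."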